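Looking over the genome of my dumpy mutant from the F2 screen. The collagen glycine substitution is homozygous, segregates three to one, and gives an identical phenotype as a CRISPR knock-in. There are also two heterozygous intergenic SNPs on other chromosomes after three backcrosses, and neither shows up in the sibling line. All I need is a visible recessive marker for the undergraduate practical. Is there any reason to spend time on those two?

No. The three to one segregation and matching CRISPR knock-in establish that the collagen substitution causes the phenotype. Two unlinked, heterozygous intergenic SNPs are unremarkable after three backcrosses, and there is no reason to expect them to affect your practical.

Freeze a stock and go ahead with the strain as your marker.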